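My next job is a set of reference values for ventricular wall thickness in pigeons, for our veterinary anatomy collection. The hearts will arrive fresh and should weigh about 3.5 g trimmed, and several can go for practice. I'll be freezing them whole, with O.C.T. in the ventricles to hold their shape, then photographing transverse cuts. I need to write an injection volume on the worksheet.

The natural first choice is one heartbeat's worth, 0.175 × M^1.05 mL for a heart of M grams. But that much can split the right ventricular wall when a bird heart is frozen. I'll begin with half, about 0.33 mL per ventricle at 3.5 g. A suitable fill for pigeons hasn't been established, so the practice hearts go first, with a look at the right wall before freezing and after cutting. Tears mean trying less, and collapsed cavities mean excluding leaks before adding more. The fraction that gives sound walls and distinct chambers goes on the worksheet.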